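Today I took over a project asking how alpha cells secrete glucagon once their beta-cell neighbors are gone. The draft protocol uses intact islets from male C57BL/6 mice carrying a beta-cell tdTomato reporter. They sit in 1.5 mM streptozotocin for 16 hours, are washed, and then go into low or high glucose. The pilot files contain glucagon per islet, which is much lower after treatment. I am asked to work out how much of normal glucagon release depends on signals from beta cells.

What catches my eye is 1.5 mM for 16 hours. Uptake through GLUT2 suggests that alpha cells should be spared, but that exposure can kill nearly everything in an intact islet. Selective loss is expected nearer 1 mM. Low glucagon could simply mean dead alpha cells, so I need to measure survival first.

1. I will rest islets for 24–48 hours, then give 70–100 per condition vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved streptozotocin for 16 hours.
2. An extra 1.5 mM group gets 10 micromolar olaparib from three hours beforehand onward. It should prevent death, confirming that I can detect protection.
3. I will image the islets for disintegration, disperse them with trypsin, and add back the supernatant, which holds shed dead cells.
4. I will run flow cytometry with counting beads and a viability dye brighter than beta-cell autofluorescence.
5. After excluding debris, I will count living beta cells, living non-beta cells and all dead cells. Dying cells lose tdTomato, so I cannot type the dead.
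6. For each type, relative survival is its living percentage of all cells, dead included, divided by the same percentage in vehicle. The beads will check that recovery is similar.
7. I will choose a dose where beta-cell survival falls and non-beta survival stays near one. If both fall, I will go lower.

Only then will I repeat the secretion assay, with glucagon staining in parallel islets to check alpha cells specifically. If the selective dose leaves many beta cells, I must describe the result as partial depletion, since raising the dose risks the cells I want to study.

These starting doses rest on limited work from one laboratory, so my own titration decides. Nobody has settled whether non-beta cells die from the drug directly or from islet collapse, and I will claim neither.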